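You would think that the older the embryo, the easier it is to see whether an organ has formed. Yet rat stem cells build kidneys in kidney-deficient mouse embryos only when they contribute heavily to the body, and those embryos die early, probably of heart defects. Collect at birth and you can miss every success. Results don't always last until we come for them.

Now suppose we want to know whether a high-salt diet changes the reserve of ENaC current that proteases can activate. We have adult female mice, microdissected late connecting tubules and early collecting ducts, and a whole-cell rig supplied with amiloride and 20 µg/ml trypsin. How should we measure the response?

Again we must choose when to inspect something we've set going, and if loss follows gain, patience costs us the signal. Activated channels are our rescued embryos, and the reading is our collection day, though only the logic is shared. The current usually crests within three to five minutes, then sinks, probably because channels are degraded. Read late and you understate the reserve, perhaps hiding the diet's effect.

Unlike those missing kidneys, however, current in this segment also grows without treatment. You therefore need both an early reading and a control for drift. Cycle 4 µM amiloride off and on every two minutes throughout. Divide the amiloride-sensitive current three minutes after trypsin by its value one minute before. Then follow the same schedule with a mock exchange in separate cells from each diet, and subtract their mean ratio.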